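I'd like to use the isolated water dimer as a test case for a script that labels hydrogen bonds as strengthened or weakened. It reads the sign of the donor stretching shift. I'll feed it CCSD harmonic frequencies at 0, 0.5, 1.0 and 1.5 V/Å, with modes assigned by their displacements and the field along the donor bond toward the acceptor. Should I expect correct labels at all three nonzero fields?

People usually worry about modes swapping order, but assigning them by displacement takes care of that.

Consider instead that your signal has two sources, the interaction you care about and the stimulus you apply. Whenever a stimulus acts directly on the reporter, a response can appear without any matching change in the interaction.

Your reporter is the O–H bond, whose frequency a field shifts even with no partner present. The script should say "strengthened" three times. At 1.0 and 1.5 V/Å that is right, but at 0.5 V/Å this dimer happens to be marginally less bound, so you would be accepting a false label. Checking the nearly constant H···O distance wouldn't expose it.

Build the answer key from binding energies. Optimize a dipole-aligned water molecule in each field, and calculate D = 2E(monomer) − E(dimer), using CCSD(T) energies at the basis set limit and the same field for both. Have the script assign its label from D(F) − D(0), list the red shift as supporting evidence, and defer to the energy when they conflict.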